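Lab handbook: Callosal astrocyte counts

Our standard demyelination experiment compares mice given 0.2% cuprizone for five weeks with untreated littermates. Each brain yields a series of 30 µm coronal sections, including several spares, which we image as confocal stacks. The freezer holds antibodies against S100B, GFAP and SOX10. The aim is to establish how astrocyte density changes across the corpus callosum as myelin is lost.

1. Define separate midline and lateral fields at fixed mediolateral positions. Astrocyte marker expression varies along this tract, so drifting fields can create differences between animals.

2. Assign a provisional marker to each field. Use GFAP for demyelinated lateral callosum. S100B is easier to segment, but it can leave out a third or so of lateral astrocytes, and a change in that fraction can imitate or conceal a change in number. At the midline, S100B is reasonable. ALDH1L1 is a broader option if you obtain and validate it. Do not extend GFAP counts into healthy cortex, where many astrocytes have none detectable.

3. Stain spares from both groups for GFAP, S100B, SOX10 and DAPI. Discard SOX10-positive cells from the tally, because some oligodendroglia express S100B. This removes false positives but restores no missed astrocytes.

4. Tally GFAP-only cells (G), S100B-only cells (S) and double-positive cells (B). Calculate coverage as (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Both are upper bounds, since double-negative astrocytes are invisible.

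5. For each subregion, adopt the marker with high, similar coverage in both groups. This decision matters most, because no later analysis can count an unstained cell.

6. For GFAP, segment nuclei in three dimensions and score a shell around each, since the nucleus itself is unstained. Require continuity with a soma or emerging processes so that passing fibers do not qualify a neighbor.

7. Compare the software with blinded manual counts in each group, and count by hand if it fails. Agreement tests only the scoring.

8. Report marker-positive astrocytes. GFAP increases with reactivity, so confirm differences with an independent marker before claiming a change in total number.

The regional guidance rests on limited evidence, and these checks are precautions without formal validation. Measure coverage afresh in any new mouse line, and never use the rough fraction above as a correction factor.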